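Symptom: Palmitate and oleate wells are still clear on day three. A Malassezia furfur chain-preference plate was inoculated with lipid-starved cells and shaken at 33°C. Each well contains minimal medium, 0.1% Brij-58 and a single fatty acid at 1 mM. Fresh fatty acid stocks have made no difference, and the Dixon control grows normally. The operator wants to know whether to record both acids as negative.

Suspect the carrier before scoring either acid. Although suitable for Saccharomyces synthase mutants, Brij-58 gives no growth of starved M. furfur, even when diluted further. Older weak positives may reflect lipid carry-over.

Remake the stocks with 10 mM fatty acid in 10% Tergitol NP-40, which is distinct from Nonidet P-40. Warm, filter and dilute them tenfold, then repeat with starved cells. Both acids should now support good growth, while Tergitol alone should support none. Evidence across strains is lacking, so confirm by testing each carrier with and without palmitate.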